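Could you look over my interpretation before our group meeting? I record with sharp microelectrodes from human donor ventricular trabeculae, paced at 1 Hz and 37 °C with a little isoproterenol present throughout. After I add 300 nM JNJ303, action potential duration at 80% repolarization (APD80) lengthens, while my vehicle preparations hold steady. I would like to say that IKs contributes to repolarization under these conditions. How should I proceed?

Go ahead with that reading. It becomes unsafe when a blocker is carried into a species whose channel it barely inhibits. That happens with JNJ303 in zebrafish, where the prolongation it causes is probably off-target. Your tissue is human, however, and JNJ303 potently blocks human Kv7.1/KCNE1 at the submicromolar concentration you chose.

Calculate each preparation's percentage change as 100 × (drug APD80 − baseline APD80)/baseline APD80. Compare this with the vehicle change over the same interval, and report the difference as evidence that IKs contributes under your recording conditions.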